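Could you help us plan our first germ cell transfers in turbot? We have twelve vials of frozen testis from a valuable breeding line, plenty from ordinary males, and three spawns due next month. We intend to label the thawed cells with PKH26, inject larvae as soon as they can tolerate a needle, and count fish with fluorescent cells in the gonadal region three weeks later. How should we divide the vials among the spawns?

Turbot are flatfish that metamorphose, and your schedule takes no account of when. In Senegalese sole, the best recipients are just entering metamorphosis, at about 10 days and 5.2 mm at 22 °C. Around a quarter incorporate cells, while younger larvae, despite their immature immunity, do less than half as well. Older ones also do poorly. That evidence is limited and may not carry over to turbot, so keep your twelve vials frozen for now.

1. Split each spawn into groups for injection before metamorphosis, at its onset, near its end and afterwards. Judge by eye migration, recording length and temperature, rather than borrowing the sole's age.
2. Give every group the same dose of labelled cells from ordinary males.
3. Keep uninjected siblings for each stage to measure natural losses and autofluorescence.
4. At three weeks, calculate positives divided by fish examined, and record survival separately.
5. Commit the valuable vials to whichever stage performs best across spawns.

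You will still need to confirm that mature recipients make donor gametes.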